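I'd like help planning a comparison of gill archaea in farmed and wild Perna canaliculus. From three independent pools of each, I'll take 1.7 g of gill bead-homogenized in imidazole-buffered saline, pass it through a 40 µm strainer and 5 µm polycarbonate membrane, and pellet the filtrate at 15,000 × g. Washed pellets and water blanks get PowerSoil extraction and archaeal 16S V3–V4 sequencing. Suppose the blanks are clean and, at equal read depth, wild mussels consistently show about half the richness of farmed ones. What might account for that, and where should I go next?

The likeliest explanations are that farmed mussels encounter and retain a wider range of archaea, or that a few lineages dominate wild gills and push rare ones below detection at equal depth.

Gills sample whatever the animal filters. Rope-grown mussels feed continuously among fouling organisms and trapped biodeposits, which could supply sediment-type methanogens alongside planktonic archaea. Wild mussels, if intertidal, experience emersion and temperature swings that may favour fewer types. Age, diet and locality could also contribute, and clean blanks make reagent contamination unlikely.

The 5 µm membrane will lose some clumped or tissue-bound cells, but most marine archaea are around a micrometre or smaller, homogenization frees many attached cells, and both groups receive the same treatment. Halving richness would require wild gills to trap many lineages that farmed gills release, and nothing here suggests that. I would keep the preparation.

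Start with the data you will have. Compare rarefaction curves and evenness using reads classified as archaeal, and see whether the wild taxa are a subset of the farmed ones. Add archaeal 16S qPCR per gram of gill to help distinguish expansion of a dominant lineage from a sparser community.

Then sample size-matched mussels, seawater and sediment at several paired farm and wild sites to separate farming from location. Depuration in filtered seawater would help distinguish residents from passengers, and a reciprocal transplant would test whether richness follows habitat.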